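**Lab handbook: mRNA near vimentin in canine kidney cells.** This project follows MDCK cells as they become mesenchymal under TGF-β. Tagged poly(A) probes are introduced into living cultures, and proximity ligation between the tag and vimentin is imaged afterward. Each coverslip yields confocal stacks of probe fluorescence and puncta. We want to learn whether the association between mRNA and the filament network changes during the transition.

The habitual choice for RNA work is paraformaldehyde, but it can undercount vimentin contacts, whether made up in PBS or cytoskeletal buffer.

1. Rest the loaded cells in growth medium for 15 minutes. Hybridization is then complete, leaving you free to fix for the protein.
2. Apply methanol for 10 minutes, followed by acetone for 2 minutes. This yields more ligation signal without measurably reducing probe signal. By convention, use neat solvents at −20 °C and rinse three times with PBS.
3. Titrate antibodies from two- to twentyfold below their staining concentrations, because excess antibody raises background.
4. Report puncta divided by probe volume, because cells contain different amounts of labeled RNA.
5. Run untagged probes and an acrylamide treatment (6 mM, 4 hours) with every fixative. Real signal needs both the tag and intact filaments.
6. Before starting a new line or antibody, compare fixatives on about 30 cells each, then repeat, because the supporting evidence is narrow. Choose by specific ligation signal, provided RNA and filaments are retained. Immunofluorescence can look identical under both.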